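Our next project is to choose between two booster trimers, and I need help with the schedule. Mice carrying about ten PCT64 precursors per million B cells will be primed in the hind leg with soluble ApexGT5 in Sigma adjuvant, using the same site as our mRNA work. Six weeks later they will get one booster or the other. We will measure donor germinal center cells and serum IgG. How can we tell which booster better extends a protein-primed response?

Fix the prime first, because the booster comparison depends on it. ApexGT5 in Sigma adjuvant leaves precursors this scarce largely unprimed after a leg injection. Both boosters could then look useless simply because they had almost no response to extend. Given intraperitoneally, the same dose establishes durable germinal centers in the spleen and elicits specific IgG.

Prepare each prime from 10 μg of trimer in 100 μL of PBS and an equal volume of adjuvant. Allow at least 25 minutes of mixing, then inject the 200 μL intraperitoneally. Around day 13, confirm donor cells in splenic germinal centers in a small satellite group, and bleed the main cohort for epitope-specific IgG. If priming is absent, check the protein and transfer before using any booster.

At six weeks, randomize the primed mice to either booster or adjuvant alone, and include unprimed recipients of each booster to reveal fresh priming. Keep booster dose, adjuvant, route and sampled tissue identical. Choose the candidate that raises the donor response furthest beyond those controls.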